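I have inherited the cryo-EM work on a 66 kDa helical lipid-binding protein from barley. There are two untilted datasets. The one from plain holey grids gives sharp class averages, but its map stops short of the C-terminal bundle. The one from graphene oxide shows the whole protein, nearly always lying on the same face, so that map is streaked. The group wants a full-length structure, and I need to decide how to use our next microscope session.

Before booking tilts, I should search the plain-grid data, because that short map reflects only the majority. An intact minority could hold my missing views. I'll restore all rejected particles, remove the big partial classes, and repeat 2D classification with more classes until no new complete views appear. I won't rely on 3D classification, which may separate them less accurately. Even sparse classes count if they show helices and the bundle. Evidence for this is limited, so I'll check my yield and orientations, then merge with the graphene oxide particles if they are complementary. Otherwise I'll test 30–35° tilts, which cost signal but sometimes help proteins this small.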